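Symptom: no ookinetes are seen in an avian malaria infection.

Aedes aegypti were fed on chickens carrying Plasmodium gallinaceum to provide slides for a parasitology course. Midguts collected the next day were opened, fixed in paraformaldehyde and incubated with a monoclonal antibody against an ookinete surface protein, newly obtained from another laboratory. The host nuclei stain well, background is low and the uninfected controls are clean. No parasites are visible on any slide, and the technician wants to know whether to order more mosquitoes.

Possible cause: the antibody may not recognise fixed parasites. The anti-Pfs25 clone 32F71 apparently has this problem with paraformaldehyde-fixed Plasmodium falciparum ookinetes. Other antibodies may tolerate aldehydes, so yours needs its own test. Clean uninfected controls do not help, because an antibody that binds nothing also leaves them blank.

Check: obtain bloodmeal material in which a Giemsa smear confirms ookinetes, and divide it into three. Stain one portion unfixed and another after your exact paraformaldehyde treatment. Air-dry the third on coated slides and fix it in ice-cold acetone for two minutes before staining. Run uninfected material alongside. Signal in the unfixed portion that disappears after paraformaldehyde implicates fixation. If all three fail, check the antibody and detection reagents.

Remedy: use a preparation that passed. Smears show bloodmeal stages but lose position, so show invasion with Giemsa-stained serial sections or a stain separately validated on sheets. Do not assume that shorter fixation is safe. Keep the remaining mosquitoes for conventional oocyst counts, since plentiful oocysts would show that the feed worked and detection failed.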